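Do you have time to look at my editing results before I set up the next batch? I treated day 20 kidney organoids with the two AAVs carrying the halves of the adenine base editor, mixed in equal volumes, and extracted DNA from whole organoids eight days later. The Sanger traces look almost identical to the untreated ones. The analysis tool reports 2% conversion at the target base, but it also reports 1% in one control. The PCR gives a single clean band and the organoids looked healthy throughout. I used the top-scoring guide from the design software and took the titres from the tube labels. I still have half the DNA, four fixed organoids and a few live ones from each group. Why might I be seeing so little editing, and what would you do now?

My best bet is poor delivery. Treat 2% as undetectable, since Sanger is unreliable below about 5%. Check the capsid on the labels, because AAV2 and AAV9 tend to transduce kidney organoids much less well than AAV6. Each cell also needs both halves, and whole-organoid DNA dilutes any edits. Equal volumes can leave one half limiting, and eight days is early for a split editor. The other main suspect is the guide, because a top score may only predict cutting.

First, check that your target A sits around positions 4 to 8, counting from the end farthest from the PAM, and that the PAM suits your editor. Then section two fixed organoids alongside controls and stain for each half, using tags or suitable Cas9 antibodies, plus LTL. Sparse staining points to the capsid, dose or promoter. Widespread double staining points to the guide, timing or editor reconstitution.

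Meanwhile, transfect both plasmids into HEK293T cells with your guide or a validated one, and sequence after three days. If only yours fails, redesign it, or check that those cells carry the target. Send your remaining DNA for amplicon sequencing, and harvest the live organoids about three weeks after treatment, ideally sorting epithelial cells.

Before repeating, re-titre both vectors and, if they aren't AAV6, compare it with your capsid using GFP. Then match genome copies, starting near 100,000 per cell each, overnight in minimal volume. Even with good GFP coverage, editing may stay below 10%. If you need more, or delivery stays poor, edit the iPSCs with editor mRNA before differentiating.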